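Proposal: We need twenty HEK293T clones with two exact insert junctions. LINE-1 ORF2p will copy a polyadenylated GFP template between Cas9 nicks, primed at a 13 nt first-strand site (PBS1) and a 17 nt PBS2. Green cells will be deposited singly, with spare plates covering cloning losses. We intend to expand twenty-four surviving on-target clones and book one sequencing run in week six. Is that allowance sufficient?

Review: Poor single-cell survival would ordinarily head my list, but the spare plates address it.

Your margin presumes that a designed match nearly always dictates where synthesis starts. An enzyme that gravitates to another sequence, and forgives mismatches, can break that rule while still making a functional product.

ORF2p probably does so by priming on the poly(A) tail. The affected clones would pass your sort, and you would discover the shortfall only in week six.

Plan on roughly twelve usable clones from this design, since a 13 nt PBS1 can spoil half of first-strand junctions while PBS2 stays above 95% clean. Lengthen both sites to about 30 nt, stopping well short of 50 nt, which lowers efficiency. Clean PBS1 reads should then approach 80% at a similar insertion rate, so expand about thirty-two clones. That estimate is thinly supported, so sequence both junctions in the sorted pool first and set the final number from those results.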